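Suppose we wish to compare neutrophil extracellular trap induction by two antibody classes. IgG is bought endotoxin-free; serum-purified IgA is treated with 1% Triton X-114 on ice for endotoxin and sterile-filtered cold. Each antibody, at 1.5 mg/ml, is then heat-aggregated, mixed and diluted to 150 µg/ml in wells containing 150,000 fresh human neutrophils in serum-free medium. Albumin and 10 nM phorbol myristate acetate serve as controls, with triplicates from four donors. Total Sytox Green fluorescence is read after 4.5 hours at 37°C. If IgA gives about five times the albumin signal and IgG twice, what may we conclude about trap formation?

Let's start with what the Sytox assay assumes. The dye is excluded by intact membranes, so we can read fluorescence as trap release only if the stimulus does not itself make cells leaky. A clean protein solution usually meets that condition. We need to check whether our IgA does.

Triton X-114 removes endotoxin by phase separation. We mix it in cold, warm it above its cloud point of roughly 23°C, spin, and discard the detergent phase. Here we have only the cold step followed by cold filtration. The detergent remains dissolved as micelles, which pass through a sterilising filter along with the endotoxin. Heating to aggregate the IgA will cloud the solution, but we then mix it and add everything to the cells.

Now we follow the dilution. Going from 1.5 mg/ml to 150 µg/ml is tenfold, leaving up to about 0.1% Triton in the wells. That is roughly ten times its critical micelle concentration and readily permeabilises neutrophils, especially with no serum to bind it. Even losing most of it during handling could leave a damaging amount. Sytox will then enter and stain nuclear DNA without any traps forming. The IgG, albumin and phorbol ester wells contain no detergent, so none controls for this.

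We therefore cannot conclude that IgA induces more traps. Its fivefold signal most likely reflects detergent lysis, while the twofold IgG signal is compatible with modest trap formation but needs imaging. We should expect the IgA wells to light up within minutes, whereas phorbol ester takes hours, and buffer put through the same treatment should do likewise. To make the comparison, we need IgA cleaned without detergent, or properly phase-separated and stripped of residual Triton, followed by an endotoxin measurement and imaging for extracellular DNA carrying elastase or myeloperoxidase.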